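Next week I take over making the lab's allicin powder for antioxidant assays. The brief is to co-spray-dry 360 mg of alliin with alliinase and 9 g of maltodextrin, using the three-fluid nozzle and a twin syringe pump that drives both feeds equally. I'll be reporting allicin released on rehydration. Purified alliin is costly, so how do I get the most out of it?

My biggest decision is which syringe feeds the core. Tucking the protein in there feels natural, but with these ingredients at equal flows it forfeits more than a fifth of the allicin. I couldn't fix that at the bench with fresh alliinase either, as the powder would be missing usable alliin. Perhaps some reacts in the wet droplet and the allicin is lost, though that is only a likely explanation. Feeding the enzyme outside gives the full yield.

Now for quantities. My 9 g of maltodextrin makes 300 g of solution at 3% w/w, or 150 g per feed. The alliin comes to 4% of the carrier, at the top of the working range. A 1:10 ratio means 36 mg of enzyme. Each feed will run at 2.5 mL/min, with air entering at 120 °C and leaving at 50 °C or cooler.

Powder representing 5 mg of alliin should give 2.3 mg of allicin after an hour in water. The rest will stay sealed over desiccant. I'm writing "alliin inner, alliinase outer" at the top of the run sheet.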